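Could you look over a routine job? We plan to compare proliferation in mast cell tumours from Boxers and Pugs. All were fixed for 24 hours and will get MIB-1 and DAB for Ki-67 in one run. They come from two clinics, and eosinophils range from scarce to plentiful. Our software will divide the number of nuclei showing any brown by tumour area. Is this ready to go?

Uneven processing is the usual fear, but your common fixation time and single run take care of that.

What stops me is that one signal decides what gets counted in a mixture of cells. Whenever bystanders share that signal, they are entered under the target's name, and abundant bystanders can outweigh a scarce target. This happens with mouse innate lymphoid cells: the reporter used to find them also lights up T cells, and a small leak from that large population badly inflates the count.

Your scarce target is the cycling tumour cell, and your bystanders are eosinophils and neutrophils. Inflamed tumours will tend to read high. If one breed has more inflammation, you could create a breed difference or conceal a real one.

So change the scoring first. Granulocytes often stain weakly and nonspecifically with this method, and dividing by area keeps every one that was called positive. Sort nuclei into intensity classes, and make strong nuclei per mm² your main outcome. An optical density above about 0.56 is a starting limit, to be adjusted on your inflamed slides until recognisable granulocytes fall outside it. This appears to reduce the error, though strong staining isn't proof of tumour identity. Then rerun the breed comparison without tumours in which inflammatory cells exceed 10% of tumour cells.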